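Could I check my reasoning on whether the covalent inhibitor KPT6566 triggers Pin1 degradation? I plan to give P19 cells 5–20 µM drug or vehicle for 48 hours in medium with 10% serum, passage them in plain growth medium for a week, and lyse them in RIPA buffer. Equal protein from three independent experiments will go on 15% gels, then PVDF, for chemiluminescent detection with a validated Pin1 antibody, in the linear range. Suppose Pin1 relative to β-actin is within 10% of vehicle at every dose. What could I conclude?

Let's draw the timeline: two days with drug, seven days without, then lysis. The blot reports how much Pin1 the cells hold on day nine, so we need to ask whether a loss on day two would still be visible.

We might hope that covalent binding makes the effect last. However, it only commits the Pin1 molecules that were modified. The gene is intact, and once free drug is washed away, newly made Pin1 is untouched. P19 cells divide quickly, so even allowing roughly a day per doubling, we get about seven doublings, or over a hundredfold expansion. Protein from the treatment period would then be under 1% of the lysate, before counting normal turnover. Even if 90% of Pin1 had been destroyed, we would expect it to recover. Slower growth after treatment would reduce this dilution, but ordinary resynthesis would still refill the pool.

Passaging also selects for survivors. If the higher doses kill or arrest the most affected cells, we end up blotting descendants of those that responded least.

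So we could conclude only that Pin1 abundance is normal in the surviving population a week after withdrawal. We would expect that result whether or not KPT6566 triggers degradation. To test degradation, we should lyse during exposure, say at 6, 24 and 48 hours, and record viability. If Pin1 falls, we can check its mRNA, run a cycloheximide chase and try a short proteasome inhibitor rescue to distinguish faster destruction from reduced synthesis.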